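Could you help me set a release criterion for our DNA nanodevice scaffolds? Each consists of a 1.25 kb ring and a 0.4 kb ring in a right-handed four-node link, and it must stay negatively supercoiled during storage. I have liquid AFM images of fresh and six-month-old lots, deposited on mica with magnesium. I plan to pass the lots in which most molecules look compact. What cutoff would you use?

On magnesium-treated mica, small supercoiled rings shed most of their plectonemic crossings. Your right-handed link also induces positive writhe, which can fold a nicked ring into a cluster but is opposed by negative supercoiling. Passing compact lots could therefore select the damaged ones.

Image nicked and supercoiled unlinked plasmids in your buffer. If few plectonemes survive, expect intact scaffolds to look more open. Evidence for this comes from one geometry, so set your cutoff from the clustered fractions of gel-verified intact and deliberately nicked scaffolds, counting untraceable molecules too.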